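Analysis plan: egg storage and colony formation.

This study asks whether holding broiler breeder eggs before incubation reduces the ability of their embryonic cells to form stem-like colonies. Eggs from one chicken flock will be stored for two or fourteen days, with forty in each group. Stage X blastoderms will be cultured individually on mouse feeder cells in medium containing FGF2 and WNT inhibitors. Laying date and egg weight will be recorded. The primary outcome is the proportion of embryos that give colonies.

Most laboratories would begin with primary mouse embryonic fibroblasts. In this medium, however, only around one chicken embryo in ten forms stem-like colonies on them, even with two WNT inhibitors. Both groups would sit near zero, concealing any harm from storage. We will therefore use STO feeders, on which most embryos are expected to succeed.

1. Prepare one STO batch for the whole study. Expand it in DMEM containing 10% fetal bovine serum, expose it to 10 µg/mL mitomycin C for two hours, wash, and freeze in aliquots.
2. Qualify that batch and the inhibitor doses using spare fresh eggs. The evidence for STO is limited and may not transfer fully to this flock. If differentiation dominates, investigate the feeders first.
3. One day before each session, thaw feeders onto 0.1% gelatin in 24-well plates.
4. Pipette each area pellucida gently apart and assign it a coded well. Include both storage groups on every plate.
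5. Supply IWR-1, XAV-939 and 4 ng/mL FGF2, with daily medium changes. Avoid FGF2 at 10 ng/mL or above, which hinders passaging. Exclude PD0325901 and CHIR-99021, which reduce colony formation.
6. After two to three days, apply Accutase for five to seven minutes and transfer the cells to 12-well plates of fresh STO.
7. Have an observer blinded to storage time score each culture at a fixed interval after transfer. A positive culture contains flat colonies whose cells have large nuclei and conspicuous nucleoli.
8. Calculate efficiency as positive embryos divided by seeded embryos. Report the difference between groups with a 95% confidence interval and Fisher's exact test. List infertile eggs and failed dissections separately.
9. In cultures from both groups, examine SSEA-1, three-germ-layer differentiation in embryoid bodies, and POUV, SOX2 and NANOG. Expect weaker expression than in fresh blastoderm.

Conclusions will concern early colony formation only. Decline after several passages is expected regardless of storage, and these assays do not establish germline competence.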